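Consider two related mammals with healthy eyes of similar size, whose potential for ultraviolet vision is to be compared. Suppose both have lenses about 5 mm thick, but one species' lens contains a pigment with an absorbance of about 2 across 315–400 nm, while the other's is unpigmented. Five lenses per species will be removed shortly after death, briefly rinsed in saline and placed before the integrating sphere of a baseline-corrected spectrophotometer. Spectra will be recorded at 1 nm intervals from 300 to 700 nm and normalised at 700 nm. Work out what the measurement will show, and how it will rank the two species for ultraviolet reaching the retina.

Transmittance equals 10 raised to the negative of the absorbance, so a pigment absorbance of 2 passes about 1% of the incident light. Across 315–400 nm, the pigmented lens will therefore transmit roughly a hundredth of what it would without pigment. The unpigmented lens is limited mainly by its own proteins, whose aromatic residues absorb strongly near 300 nm but much less at longer wavelengths. Over a 5 mm path it should transmit little at 300 nm, then rise steeply through roughly 310–340 nm and pass most of the light in the upper UVA.

One might wonder whether excised lenses represent living ones, since clouding after death scatters short wavelengths most and normalising at 700 nm would not fully correct for it. To erase the difference, however, clouding would have to cut ultraviolet transmission nearly a hundredfold in the unpigmented species alone. These lenses are fresh, only briefly rinsed and handled alike, and the integrating sphere collects forward-scattered light as well as the beam the lens refracts. Any remaining loss will be small beside the effect of the pigment.

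Both lenses are essentially transparent at 700 nm, so normalising there removes general differences in reflection and positioning while preserving the ultraviolet contrast. Similar lens thickness and eye size make the comparison fair, and healthy corneas and ocular fluids pass much of the UVA, leaving the lens as the deciding filter. Five lenses per species should be ample for so large a gap.

The spectra will both be high across most of the visible range and separate sharply in the ultraviolet. The pigmented lenses will fall to around 1% below 400 nm, while the unpigmented lenses will keep transmitting well into the UVA. The measurement will correctly rank the unpigmented species as receiving far more ultraviolet at the retina, by roughly a hundredfold, and so as having the greater potential for ultraviolet vision.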